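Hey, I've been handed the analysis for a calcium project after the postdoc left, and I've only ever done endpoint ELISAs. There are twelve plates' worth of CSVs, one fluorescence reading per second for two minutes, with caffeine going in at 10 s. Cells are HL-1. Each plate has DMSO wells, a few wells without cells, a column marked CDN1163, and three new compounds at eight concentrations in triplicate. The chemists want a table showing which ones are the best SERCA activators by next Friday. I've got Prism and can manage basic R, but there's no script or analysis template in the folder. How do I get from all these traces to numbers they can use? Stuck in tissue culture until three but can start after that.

I'd reduce each trace to its caffeine peak and half-decay time in R, then fit dose responses in Prism. At three, find the plate maps and plot one plate's traces.

Subtract the cell-free average at each time point. Take F0 as the mean before caffeine and calculate (peak − F0)/F0, finding the peak within roughly 10 to 40 s. Express this as a percentage of same-plate DMSO. Flag plates where CDN1163 and DMSO overlap, but don't scale to CDN1163, since it can also slow calcium clearance, which may inflate its peak.

Half-decay is the time from the peak until fluorescence falls halfway to F0 (a lower bound if it never does). Leave markedly slowed doses out of the ranking, starting with twice DMSO's half-decay as a rough cutoff.

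Average triplicates and fit four-parameter curves for each independent experiment. Report EC50 with confidence interval, maximum effect, half-decay and number of experiments. Without a plateau, give the response at a shared concentration. Flag shifted baselines, which suggest fluorescence interference or toxicity.

Tell the chemists this ranks calcium store loading, so confirming SERCA activation needs an ATPase or uptake assay.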